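Can the surface under a meal decide an experiment? Fruit fly larvae abandon yeast containing the bacterium Erwinia when it sits on nutrient agar, yet stay put on plain agar. The bacteria probably need fresh nutrients to make their repellent. A background nobody meant to study can determine whether there is any effect to see.

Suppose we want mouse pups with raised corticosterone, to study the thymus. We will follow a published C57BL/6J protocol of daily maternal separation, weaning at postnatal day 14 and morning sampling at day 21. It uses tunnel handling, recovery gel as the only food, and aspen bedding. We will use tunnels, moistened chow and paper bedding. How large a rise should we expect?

We have swapped the nourishment, and an effect that depends on nourishment may not survive a swap. Our weaning food corresponds to the agar, although the direction is reversed: here the poorer food brings out the response. On low-protein, vitamin-free gel alone, pups are lighter and their corticosterone rises, possibly through malnutrition. On moistened chow, both stay near normally reared values.

So expect little or no rise, and don't budget for some fraction of the published one. Pilot several litters on each food against normally reared controls, with humane endpoints for poor growth. If you adopt the gel, describe your thymus results as effects of combined separation and nutritional stress.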